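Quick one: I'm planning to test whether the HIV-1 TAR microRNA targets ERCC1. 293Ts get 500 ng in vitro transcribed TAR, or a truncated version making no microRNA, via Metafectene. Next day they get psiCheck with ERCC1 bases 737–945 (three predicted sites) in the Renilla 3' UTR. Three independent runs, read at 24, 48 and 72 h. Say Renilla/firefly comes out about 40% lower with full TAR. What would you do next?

The main alternative to silencing is a general response to the RNA. In vitro transcripts can carry 5' triphosphates and double-stranded contaminants, and TAR can interact with PKR, so the truncated RNA may be an imperfect match. However, both luciferases come from one plasmid, and changes in delivery or overall translation should largely cancel. Explaining the result would require Renilla to fall 40% further than firefly. Their different promoters and turnover allow some imbalance, but one that large is less likely if raw firefly is steady.

TAR-derived RNA could also recognise the Renilla sequence or the vector's UTR. A chance site is possible, but it is a weaker explanation than an insert carrying three predicted sites, and 40% is an ordinary size for microRNA repression.

The result is therefore reasonable initial evidence of targeting. The next experiment is to mutate all three seed matches and run that reporter beside the wild-type insert and empty psiCheck, each with both RNAs, at the best time point. Repression should largely disappear with the mutant and empty reporters. If so, endogenous ERCC1 protein and mRNA should be measured at 48 to 72 hours, with rescue by an inhibitor of the TAR microRNA, before testing infected cells.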